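Tandem affinity tags are meant to purify a receptor that still signals normally. On the inner tail of the A2A adenosine receptor, a bulky one leaves antagonist binding intact but greatly weakens agonist potency, probably by hindering the G protein that docks on that side.

In the parasite Toxoplasma, a degradation tag lets researchers remove a kinase on demand. When it includes a fluorescent protein, gliding can suffer beforehand, probably from the bulk, so removal changes nothing and the kinase looks dispensable.

In both, an addition leaves its carrier present but less able to work.

Exercise.

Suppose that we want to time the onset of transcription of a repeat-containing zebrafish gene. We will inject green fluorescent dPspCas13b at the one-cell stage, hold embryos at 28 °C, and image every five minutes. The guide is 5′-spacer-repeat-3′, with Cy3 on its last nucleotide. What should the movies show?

Solution. The dye corresponds to the tags, and the direct repeat to the receptor's inner face, since the protein has to dock there. Expect fluorescent embryos with few or no true transcription spots. Cy3 in this position can eliminate labelling, probably by upsetting the repeat's fold or recognition, so an active gene could be scored as silent.

The dye needs relocating, and it needn't be smaller. Keep the repeat native and attach Cy3 to the free spacer end, which is 5′ for PspCas13b. That design gives better signal-to-noise than an unmodified guide. Inject about 1 nL of 5.6 µM protein preassembled with 8.4 µM guide, include unmodified and non-targeting controls, and verify the earliest nuclear spots by single-molecule FISH.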